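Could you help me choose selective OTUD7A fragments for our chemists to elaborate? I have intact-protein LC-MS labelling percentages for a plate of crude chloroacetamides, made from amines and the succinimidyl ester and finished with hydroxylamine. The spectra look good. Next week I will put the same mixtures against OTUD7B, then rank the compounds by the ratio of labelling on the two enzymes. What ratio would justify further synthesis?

You may get no usable denominator, because hydroxylamine can erase OTUD7B's signal even though OTUD7A tolerates it. First compare your construct's absolute signal after full assay incubations with DMSO, hydroxylamine, and amine-free reactions with and without quench. If it proves sensitive, screen fresh, unquenched mixtures alongside reagent-only wells, as long as that blank leaves most protein unmodified. Drop anything that labels more than once.

No ratio between quenched and unquenched screens establishes selectivity. Rank within each screen, purify the leaders, and compare those on both enzymes under identical conditions before commissioning analogues.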